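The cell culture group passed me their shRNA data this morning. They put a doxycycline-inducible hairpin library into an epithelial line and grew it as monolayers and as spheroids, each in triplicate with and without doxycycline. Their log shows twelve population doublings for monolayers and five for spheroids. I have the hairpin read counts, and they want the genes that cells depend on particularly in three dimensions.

Above all, I need to compare each hairpin with the library's own trend between twelve doublings and five. Hairpins take time to act, and cells that silence them persist, so depletion needn't track doublings proportionally. Dividing by twelve and five could invent spheroid dependencies. I'll allow it only if monolayer versus spheroid log2 fold changes run straight at slope 2.4.

Otherwise, I'll discard thinly sampled hairpins and compute clone doublings, n = m + log2((x + 0.5)/b), from population doublings m, treated counts per million x, and that format's untreated mean b in the same units. Passing all six treated columns to normalizeBetweenArrays(N, method="cyclicloess") gives me n*. Then b × 2^(n* − m), brought back to each sample's read total and rounded, replaces the treated counts.

My DESeq2 test is the interaction in ~ format * exposure. If the corrected slope sits near one, exposure is simply doxycycline status. I'll use doublings under doxycycline only if it sits near 2.4.

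I know of no benchmark for this, and it would conceal a general change in spheroid sensitivity. Single-hairpin growth assays should check both concerns.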